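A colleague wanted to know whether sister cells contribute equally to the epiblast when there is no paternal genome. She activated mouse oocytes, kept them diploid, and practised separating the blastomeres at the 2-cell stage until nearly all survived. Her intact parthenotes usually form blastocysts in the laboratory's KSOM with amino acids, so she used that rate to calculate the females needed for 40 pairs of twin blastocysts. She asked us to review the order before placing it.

The usual approach is to borrow a blastocyst rate from a related group, and here it can grossly overestimate yield. Separated parthenote blastomeres can largely fail in KSOM(aa) that supports both intact parthenotes and split fertilized embryos. Surviving the split gives no warning. Her order should wait for these steps.

1. Start with SAGE 1-Step, a commercial single-step human IVF medium, and compare it with at least one other, such as G-TL, Global, CSC or GM501. None is an established winner.
2. Allocate about 25 split parthenotes to each medium from shared activation batches. Include intact parthenotes and, ideally, split fertilized embryos. If only split parthenotes fail, change medium before blaming technique.
3. Split within five hours of first cleavage. Culture each blastomere in 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.
4. Report pairs giving two, one or no blastocysts in each medium. The fraction giving two is q.
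5. Collect 40/(a × s × q × r) oocytes, where a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, and r is pair recovery through imaging. Use a lower confidence bound for q.
6. Count epiblast (NANOG), primitive endoderm (SOX17) and trophectoderm (CDX2) cells, and divide the higher sister's count by the lower. Expect around two for epiblast and near one for trophectoderm, so imbalance alone does not indicate poor culture. Small counts inflate ratios, so compare them with random binomial partitioning and report zeros separately.

The evidence for the failure comes from one laboratory using B6C3F1 oocytes, homemade KSOM(aa) and atmospheric oxygen, and the cause is unknown. She can check her own KSOM(aa) by adding it to the pilot.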